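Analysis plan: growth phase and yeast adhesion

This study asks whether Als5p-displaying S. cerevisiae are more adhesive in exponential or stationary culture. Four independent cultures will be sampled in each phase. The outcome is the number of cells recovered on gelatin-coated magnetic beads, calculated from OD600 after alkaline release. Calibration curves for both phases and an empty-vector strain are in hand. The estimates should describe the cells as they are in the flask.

Conventional preparation washes cells into a common buffer, but even one gently resuspended pellet can inflate binding by this force-activated adhesin by around two thirds. We cannot assume that the inflation cancels between phases.

Cultures will therefore be grown and assayed in synthetic medium containing 50 mM MES at pH 5.5, with pH checked at sampling. Density will be read on discarded aliquots and matched by gentle dilution. Uncentrifuged 1 mL samples will receive one bead per ten cells and shake at 170 rpm for exactly eight minutes, limiting activation during the assay.

The primary endpoint is binding of these untouched cells, U. We will average triplicates, calculate log(U stationary/U exponential) for each culture, and report the mean with its confidence interval.

Parallel samples will be spun and resuspended in their own medium (S), or additionally vortexed (V). S/U will estimate the handling artifact and V/U total inducibility. Empty-vector cells should show no activation. No fixed correction factor will be applied, because the artifact's size is poorly established across conditions.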